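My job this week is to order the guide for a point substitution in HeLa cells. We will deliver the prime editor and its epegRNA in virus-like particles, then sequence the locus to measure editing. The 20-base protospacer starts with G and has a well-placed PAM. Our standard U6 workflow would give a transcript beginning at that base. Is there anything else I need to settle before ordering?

A mismatched G added ahead of the spacer cuts particle-delivered prime editing roughly three- to fivefold at some targets in cultured cells. That comes up when a protospacer starts with another base and someone lengthens it to 21 nucleotides to suit U6. There I would default to the native 20.

Mine already starts with G, though. That G matches the target, and our construct puts nothing before it. I have no extension to remove and no first base to swap. I'll order the standard design.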